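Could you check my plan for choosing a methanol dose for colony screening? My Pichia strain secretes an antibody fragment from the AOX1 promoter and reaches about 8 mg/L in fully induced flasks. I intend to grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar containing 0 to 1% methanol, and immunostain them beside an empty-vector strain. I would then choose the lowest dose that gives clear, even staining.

Go ahead. Dose comparisons can fail with strains that secrete grams per liter, probably because even their uninduced output saturates the stain. At 8 mg/L fully induced, yours is a weak secretor, so staining should follow the dose.

Sample closely between 0.01 and 0.3%, incubate the methanol-free plate separately, wash off the cells and develop all membranes equally. Expect color to emerge at roughly 0.05–0.2%. Choose the lowest dose that reliably gives even staining above the empty-vector strain, which will probably be around 0.2–0.3%.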